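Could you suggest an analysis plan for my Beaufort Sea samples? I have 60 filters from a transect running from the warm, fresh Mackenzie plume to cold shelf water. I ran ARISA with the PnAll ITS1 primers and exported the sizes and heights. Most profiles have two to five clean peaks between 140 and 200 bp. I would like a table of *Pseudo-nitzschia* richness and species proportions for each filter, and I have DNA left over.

The most important job is deciding which peaks are *Pseudo-nitzschia*. Your primers also perfectly match *Fragilariopsis oceanica*, a common Arctic diatom whose product falls within your range. Counting it inflates richness by 50–100% where there are one or two true species. If it supplies a fraction f of the signal, it also multiplies every true proportion by 1 − f. Since it favors cold, salty water, the error could follow your transect.

1. Sequence some products from your spare DNA, measure your instrument's size offset and correct the peaks. Keep 1 bp resolution when binning.
2. Assign the targets: *P. pungens* at 142 bp, *P. obtusa* at 147, *P. seriata* at 150 and 151, *P. delicatissima* at 168, *P. arctica* at 178 and *P. granii* at 180. The last two run 1 bp longer than their sequences predict, and *P. australis* also gives 150. These are Alaskan assignments, so verify them for your area.
3. Label 190 bp as *F. oceanica*. Leave all remaining peaks unassigned, even to genus, because other polar genera may amplify.
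4. Count confirmed species for richness, taking *P. seriata* once. Add unassigned peaks for an upper estimate.
5. Divide each target's height by the summed target height on that filter. Without targets, richness is zero and proportions are undefined.
6. Report *F. oceanica* and unassigned peaks separately as shares of total signal.
7. Recalculate with unassigned peaks in the denominator, and sequence any that alter your conclusions. Confirm common peaks by sequencing now and periodically. Screen any regional diatom sequences for primer matches and product lengths.

These proportions describe amplified ITS1 copies and have not been validated against cell counts. When comparing with earlier work, match its signal measure, cutoff and denominator, which may include *F. oceanica*.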